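A tube of cattle blood refrigerated from morning until evening yields weakened neutrophils. These white cells begin dying within hours, even when chilled, so a herd tested late seems less healthy. Whenever a specimen keeps changing, the timetable becomes part of the measurement.

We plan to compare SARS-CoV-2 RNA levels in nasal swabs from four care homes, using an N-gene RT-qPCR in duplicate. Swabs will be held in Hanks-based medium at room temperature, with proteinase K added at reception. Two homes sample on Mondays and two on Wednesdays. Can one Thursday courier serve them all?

Monday's swabs, like the morning blood, wait longest. The threat here is probably nasal RNases rather than cell death, but those homes could likewise read falsely low.

Living neutrophils have to be hurried, whereas RNA can be protected. Supply the protease in the collection tube. It stays active in plain water, and limited evidence supports three days of RNA stability without refrigeration. Book one courier on these terms:

1. Prefill tubes with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K. Use within two weeks.
2. Validate with spiked nasal fluid held zero, one and three days at the worst transport temperature, then with paired patient swabs.
3. Process within 72 hours of swabbing.
4. Before opening, heat at 37°C and then 75°C, for 30 minutes each. Treat as infectious until inactivation is validated.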